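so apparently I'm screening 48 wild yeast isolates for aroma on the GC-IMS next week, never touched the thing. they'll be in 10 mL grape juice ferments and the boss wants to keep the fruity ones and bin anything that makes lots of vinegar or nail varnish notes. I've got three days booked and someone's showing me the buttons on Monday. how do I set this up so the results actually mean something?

Treat it as a ranking against a reference wine yeast, with three separate ferments per isolate.

1. Start ferments this week using one juice batch, equal inocula (about a million cells per mL) and vented tubes at 20 to 25 °C. Include the reference and uninoculated juice. Track weight loss so poor fermenters don't pass as clean, then spin down and freeze aliquots.

2. Get standards for ethyl acetate (nail varnish), isoamyl acetate (banana) and ethyl hexanoate (apple). Order an enzymatic acetic acid kit too, because GC-IMS can miss vinegar. With a 5%-phenyl column, ethyl acetate and diacetyl (butter) can also pass for acetic acid on some setups but not others, so run all three separately before trusting those labels.

3. On Monday, test tenfold and hundredfold dilutions, since ethanol swamps the detector. Start with 1 mL in a 20 mL vial, 10 minutes at 40 °C and a 200 µL injection. Choose a dilution where ester peaks still shrink when diluted further, then fix the settings.

4. Expect about 40 runs daily with overnight running. Run one ferment per isolate in random order, with a blank and pooled sample every ten. Spend the remaining time on replicates of the best dozen.

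5. Keep isolates with high fruity esters but low ethyl acetate and acetic acid, comparing those that fermented similarly.

Sniff the finalists blind, and keep glycerol stocks of everything until the results agree.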